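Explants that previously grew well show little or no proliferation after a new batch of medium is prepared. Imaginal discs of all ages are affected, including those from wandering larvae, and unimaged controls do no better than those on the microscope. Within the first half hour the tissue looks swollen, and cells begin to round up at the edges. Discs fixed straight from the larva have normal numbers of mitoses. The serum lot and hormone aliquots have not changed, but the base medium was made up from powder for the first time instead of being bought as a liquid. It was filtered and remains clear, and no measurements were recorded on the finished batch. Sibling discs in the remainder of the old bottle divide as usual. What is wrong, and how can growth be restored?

The homemade base is most likely hypotonic, given the rapid swelling, probably from too little powder, excess water or incomplete dissolution. Incorrect pH is the next suspect.

- Measure osmolality in both bottles. A reading more than about 5% below the old one supports this diagnosis.
- Compare pH too, since powdered media usually need adjusting.
- Check the label for grams per litre and required additions, such as bicarbonate or calcium chloride.

Remake the batch by dissolving the powder fully in about 90% of the final water volume, adding the specified components, matching the old pH, bringing to volume and filtering. Record pH and osmolality, then test sibling discs in old and new medium. If it still fails, or no osmometer is available, return to the bought liquid.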